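Seeing the enzyme mix USER II cut hairpin adapters well in ligation buffer, you might conclude that it will open them in a finished ligation, as sequencing library preparation requires. It cuts little there until the DNA is purified. Something carried over probably hinders it, though nobody knows what.

Veterinary laboratories have a related difficulty. DNA extracted from cat faeces on magnetic beads can bring along substances that delay PCR and hide parasites. Washing the faeces with chloroform and methanol helps, although many extracts stay inhibited. In both cases, performance in clean liquid is a poor guide to performance in the sample.

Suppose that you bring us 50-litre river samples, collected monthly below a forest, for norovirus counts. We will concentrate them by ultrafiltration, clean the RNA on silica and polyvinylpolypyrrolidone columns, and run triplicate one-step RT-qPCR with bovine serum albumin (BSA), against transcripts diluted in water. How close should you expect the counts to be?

Notice that the standards and samples reach the enzymes in different company. Whatever survives purification can slow a reaction, and only the samples bear that cost. Your transcripts correspond to the free adapter, and your extract to the faecal DNA, with humic substances from decayed plants as the inhibitors. Expect counts that may be far too low, and weak positives that may disappear.

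Both earlier problems are eased by cleaning, but your RNA has already crossed two columns, so start with the reaction mix. BSA alone may recover a cycle or nothing, whereas T4 gene 32 protein can recover about five to eight. Include it at 25 ng/µL with non-acetylated BSA at 400 ng/µL, in standards too. The evidence is limited and laboratories disagree, so spike norovirus RNA into extract and water, with and without the protein, allowing for native virus. Dilute or repurify any extract still more than two cycles late.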